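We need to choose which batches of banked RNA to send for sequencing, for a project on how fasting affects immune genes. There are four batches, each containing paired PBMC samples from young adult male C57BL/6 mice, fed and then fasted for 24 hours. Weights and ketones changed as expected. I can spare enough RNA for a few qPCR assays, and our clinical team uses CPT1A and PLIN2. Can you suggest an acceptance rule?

Most people would require Cpt1a and Plin2 to rise, which could discard every good batch. That PPARα signature belongs to human PBMCs. In mice at 24 hours, Plin2 drops, while Cpt1a and Slc25a20 don't clearly increase.

Accept batches on SREBP-1 pathway repression instead. Srebf1, Insig1 and Scd1 should each have a reference-normalised fasted-to-fed ratio below one across the batch. If they don't, investigate baseline feeding, detection limits and cell composition before rejecting anything. Experience elsewhere is mixed, so try the rule on several well-documented pairs before letting it decide your shipment.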